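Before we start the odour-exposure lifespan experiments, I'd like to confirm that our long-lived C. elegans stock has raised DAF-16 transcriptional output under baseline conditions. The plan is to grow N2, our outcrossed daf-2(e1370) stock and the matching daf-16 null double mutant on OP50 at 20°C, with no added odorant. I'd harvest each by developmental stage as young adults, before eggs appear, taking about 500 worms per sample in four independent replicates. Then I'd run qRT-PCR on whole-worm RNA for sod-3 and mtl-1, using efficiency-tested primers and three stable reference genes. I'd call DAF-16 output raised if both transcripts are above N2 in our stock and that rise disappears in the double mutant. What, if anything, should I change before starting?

The aim is to confirm raised DAF-16 output in this particular stock before any odour is added. Both sod-3 and mtl-1 respond strongly to DAF-16, and the double mutant tests whether a rise depends on it, so the readout matches the claim.

Temperature deserves a thought because e1370 is temperature sensitive. At 20°C, though, the animals are long-lived and mostly develop to adulthood, and the pathway should be reduced enough to raise these transcripts. Growing them at 25°C would drive dauer formation and spoil the comparison. Any occasional dauers at 20°C should be left out by harvesting young adults.

The mutant develops more slowly than N2, which would confound a harvest at a fixed time. Collecting by stage deals with that. Taking animals before eggs appear also avoids differing embryo loads diluting the somatic transcripts. Some difference in germline size may remain, but it is unlikely to mimic a strong rise in both targets against three stable references.

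Either gene can respond to other stresses, so a rise in one alone would be ambiguous. Requiring both to rise, and both rises to disappear without daf-16, addresses that. Whole-worm RNA hides which tissues respond, but no tissue claim is being made. A nuclear localisation reporter would be a less direct measure of transcriptional output than the transcripts themselves.

About 500 worms should give ample RNA, and four independent replicates with efficiency-tested primers should resolve the severalfold differences I would expect. OP50 has its own smell, but it is shared by all strains and forms part of the intended baseline. The result will not prove that these two genes cause the longevity, which is not the question.

I would start as planned, with no changes, and use the stated decision rule. I am confident that the design can answer the question, and I expect, with somewhat less certainty, that both transcripts will be raised in the stock and fall back in the double mutant.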